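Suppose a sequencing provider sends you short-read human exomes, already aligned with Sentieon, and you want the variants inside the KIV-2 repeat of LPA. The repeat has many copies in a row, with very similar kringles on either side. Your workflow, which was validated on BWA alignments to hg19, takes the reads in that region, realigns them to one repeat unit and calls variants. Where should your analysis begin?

Begin by remapping every read to the whole genome with the validated BWA version, options and reference. It is tempting to trust the later realignment, but you select reads by where the first alignment put them, and realignment cannot bring back those left out. In this setting, remapping can recover roughly 20 percentage points of F1, which combines precision and recall. The software, reference, options or filters could be responsible, so don't conclude that BWA is generally better. Unless the provider's headers match your whole validated pipeline, remap first and extract afterward.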